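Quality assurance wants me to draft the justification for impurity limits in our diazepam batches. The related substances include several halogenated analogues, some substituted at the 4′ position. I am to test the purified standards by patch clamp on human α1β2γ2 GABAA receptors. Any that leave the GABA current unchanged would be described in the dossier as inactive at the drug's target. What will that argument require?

Each point on these curves will be the net current with an impurity, relative to vehicle, in one set of solutions. An unchanged current tells me nothing about other conditions. That matters among diazepam's relatives. Both 4′-chlorodiazepam and 4′-fluorodiazepam inhibit even without flumazenil, so I would catch those. But the family includes an analogue, and possibly others, whose inhibition appears only with flumazenil. My limits could end up resting on a false negative.

Every quiet impurity therefore gets two curves from 0.96 to 3000 nM, one in 3000 nM flumazenil, with a minimum of four independent runs. I'll pre-apply without GABA, stimulate near EC10, match vehicles to each arm, and make sure flumazenil abolishes the response to our diazepam.

If currents dip under the GABA-plus-flumazenil reference, I'll check in single cells that the impurity takes them below both the GABA-only and flumazenil readings, after allowing for rundown.

An impurity that does so goes to our toxicologist as an inhibitor in the presence of flumazenil. I will base a limit on "no detectable modulation" only for impurities that are flat in both arms.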